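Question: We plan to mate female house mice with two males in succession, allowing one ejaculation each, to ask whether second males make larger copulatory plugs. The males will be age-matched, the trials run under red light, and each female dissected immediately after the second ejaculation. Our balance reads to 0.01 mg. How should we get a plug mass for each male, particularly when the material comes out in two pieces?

Best answer: People usually worry about plugs breaking down before collection, but immediate dissection leaves little time for that.

The harder problem is that two sources deposit similar material in one confined space, and you see only the end product. Deposits pressed together can join and later break somewhere else, so two pieces need not represent two contributors.

In bank voles, the piece at the cervix can contain both males' material, while the rear piece is only part of the second male's plug. If mice behave likewise, assigning by position would credit the first male with some of his rival's output and could hide the difference you want. For mice this is a suspicion. To test it, feed one male a diet with half its lysine carbon-13 labelled for at least 40 days, give his rival a matched unlabelled diet, and analyse both halves of each piece by mass spectrometry.

Meanwhile, don't take a clean split as a split by male. Record positions, masses and the total, enter both individual masses as missing wherever mixing is suspected, and report how many cases that removes. Estimate each male's usual plug size from a separate single mating after at least a week's rest.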